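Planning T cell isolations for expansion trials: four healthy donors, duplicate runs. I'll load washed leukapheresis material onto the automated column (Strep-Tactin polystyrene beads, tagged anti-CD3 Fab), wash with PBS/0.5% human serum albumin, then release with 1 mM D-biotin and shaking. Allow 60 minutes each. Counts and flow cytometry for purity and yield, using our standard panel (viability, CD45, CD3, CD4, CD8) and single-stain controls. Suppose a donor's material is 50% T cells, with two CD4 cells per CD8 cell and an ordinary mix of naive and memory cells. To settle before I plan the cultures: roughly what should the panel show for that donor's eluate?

I'll follow 100 loaded cells, of which 50 are T cells, roughly 33 CD4 and 17 CD8. Some will miss the beads and flow through, and some will stay behind after biotin. My first question is whether those losses favour a subset. CD3 density differs modestly among CD4, CD8, naive and memory cells, but all carry tens of thousands of copies, ample for multivalent capture. Release depends on biotin displacing the tag from Strep-Tactin, which works the same way on every subset, and 1 mM is a large excess even with albumin present. To turn 2:1 into 1:1, I'd have to recover CD8 cells twice as efficiently as CD4 cells. A more plausible difference of 10% only moves the ratio to about 1.8 or 2.2.

Next I ask what else comes off. Monocytes can stick to polystyrene or lodge in the bed, and shaking could free some. Albumin and washing limit this. If I recover 35 T cells and carry over two or three of the 50 other cells, purity is still above 90%.

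Finally, could the T cells be present but stain poorly because Fab still covers CD3? These reversible Fabs hold cells through avidity and fall off once biotin makes them monomeric. After the usual wash before staining, I'd expect little masking. Brief clustering on the beads might internalise some CD3, but hardly enough to push such a bright population into the negative gate.

So I'd expect, roughly, viability above 90% and about 90–95% CD3-positive cells among live CD45-positive events. CD4 to CD8 should remain near 2:1, at around 60–65% and 30–33% of T cells, with a few percent double-negative or double-positive. The naive and memory mix should also resemble the donor's, although this panel won't show it. I'd plan the cultures around that composition and set the volumes from the eluate count.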